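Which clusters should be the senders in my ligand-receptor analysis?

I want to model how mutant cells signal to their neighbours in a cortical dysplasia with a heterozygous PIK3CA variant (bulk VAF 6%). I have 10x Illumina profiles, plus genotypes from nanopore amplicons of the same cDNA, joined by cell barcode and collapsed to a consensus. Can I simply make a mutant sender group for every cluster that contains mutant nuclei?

Verify the carriers first. Barcode matching plus consensus can greatly overcall mutants, so you could end up modelling senders that do not exist.

Keep your present calls as a permissive set. Build a strict set from reads whose barcode and UMI pair also appears under PIK3CA in the Illumina alignments, then repeat the quality-weighted consensus and genotyping.

Compare both mutant fractions with 2 × VAF × mean(1 − 0.5^n), where n is molecules per genotyped nucleus. For you that means roughly 6% to 12%. Tighten read and UMI support if you are severalfold above it. Evidence for this approach is limited and not every target overcalls, so this check matters.

Choose sender types using strict calls only, leaving poorly covered clusters undecided. Within those types, use permissive calls for power when comparing ligand expression between mutant and reference-only nuclei. Pursue ligands that shift the same way under strict calls.

If microglia remain mutant in the strict set, get DNA evidence, ideally from single nuclei, before dropping them or building a story around them. Their carrier status is disputed.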